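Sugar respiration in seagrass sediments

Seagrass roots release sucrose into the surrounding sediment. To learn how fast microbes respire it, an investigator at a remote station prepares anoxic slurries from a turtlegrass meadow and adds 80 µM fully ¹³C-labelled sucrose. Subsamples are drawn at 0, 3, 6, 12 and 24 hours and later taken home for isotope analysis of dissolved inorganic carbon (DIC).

Freeze an unpoisoned portion of every subsample, and use its remaining sucrose to judge the matching DIC value. Poison alone is an uncertain safeguard, because metabolism can persist in roughly 4 mM mercuric chloride. Unused sugar then becomes ¹³CO₂ on the journey, flattening the fitted slope if early vials are affected and steepening it if late ones are.

From each 5 ml withdrawal, put 2 ml directly at −20 °C for GC-MS. Seal the other 3 ml under nitrogen with at least 50 µl of saturated mercuric chloride, which requires hazardous-waste disposal. After acidification and isotope analysis, calculate

E = [DIC] × (measured − natural ¹³C atom fraction).

A vial is rejected, and reported, when E exceeds twelve times the loss of labelled sucrose by more than the combined measurement error. The rate is the slope of the accepted values, corrected for withdrawals, headspace and dilution, and divided by the labelled fraction of sucrose.

This balance can miss minor failures, and no universally adequate dose is known. Test yours by labelling fixed slurry water and comparing immediate with delayed analyses.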